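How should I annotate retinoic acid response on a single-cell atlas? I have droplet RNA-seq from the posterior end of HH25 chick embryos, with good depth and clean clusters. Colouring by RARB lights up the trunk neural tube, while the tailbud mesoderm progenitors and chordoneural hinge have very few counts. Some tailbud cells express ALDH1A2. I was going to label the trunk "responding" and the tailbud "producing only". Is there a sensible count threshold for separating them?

Counts like these arise because a target gene's transcription depends on the cell's regulatory machinery as well as on the signal. Late chick tailbud cells express little RARB even while responding to retinoic acid, whereas trunk neural tube expresses it readily. No threshold will therefore justify "producing only".

Plot CRABP2, taking care not to select CRABP1. It reveals the tailbud response, possibly because it uses DR1/DR2 response elements instead of RARB's DR5. Examine mesoderm progenitors, neural hinge and notochord separately, with ALDH1A2 and CYP26A1 marking sources and sinks. Expect little in distal notochord at this age.

Then test the annotation in that tissue, since the marker rests on limited, qualitative evidence. Grow matched HH19-22 tailbud explants for 24 hours in vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram, which inhibits synthesis. Hybridise for CRABP2 and develop them together. Call a population responsive where blocking the pathway reduces its signal. Leave populations lacking both targets unassigned, because CRABP2 may also miss some activity.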